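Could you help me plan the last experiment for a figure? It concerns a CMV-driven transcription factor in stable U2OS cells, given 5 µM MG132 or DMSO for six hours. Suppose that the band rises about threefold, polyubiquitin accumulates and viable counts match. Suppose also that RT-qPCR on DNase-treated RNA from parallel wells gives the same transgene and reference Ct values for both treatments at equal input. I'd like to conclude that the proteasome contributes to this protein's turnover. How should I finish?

On those readings, your conclusion is reasonable, and you can finish with ordinary replication.

I would hesitate if the drug were changing the supply of transcript. That happens in chicken LMH cells expressing serum amyloid A from CMV, where 24 hours in 50 µM MG132 brings down both the mRNA and the protein. A band in that setting cannot settle whether the proteasome degrades it.

Your parallel wells deal with that concern. They measure the transgene itself, at the dose and time used for the blot, and it matches vehicle. The unchanged reference values show that normalisation isn't masking a general decline. Your cells are also healthy and their proteasomes are inhibited, so whatever causes the LMH loss has no bearing on your interpretation.

Keep the treatment as it is and complete your biological replicates. Quantify unsaturated bands against total protein, express each relative to its DMSO control, and show the RNA, viability and polyubiquitin results alongside. Then report that the factor accumulates on proteasome inhibition, supporting proteasomal turnover.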